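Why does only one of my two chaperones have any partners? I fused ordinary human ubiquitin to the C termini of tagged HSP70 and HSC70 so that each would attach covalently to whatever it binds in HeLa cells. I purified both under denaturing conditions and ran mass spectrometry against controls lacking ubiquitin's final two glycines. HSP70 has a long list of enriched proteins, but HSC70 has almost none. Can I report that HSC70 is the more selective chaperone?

A protein reaches your list only if it is trapped and the conjugate survives until lysis. Lysine 48 of the fused ubiquitin can seed chains that probably send bait and partner to the proteasome together. HSC70 normally helps deliver clients for degradation, and wild-type ubiquitin can erase essentially all its signal while sparing HSP70. Your lists therefore cannot establish selectivity.

Rebuild both baits with K48R ubiquitin, in which arginine replaces lysine 48. Include HSP70 even though it works, or a ubiquitin difference could pass for a chaperone difference. Remake the glycine-deleted (ΔGG) controls to match, and add a ubiquitin-only control.

Confirm by blot that only the active baits form conjugate ladders, then repeat with about twelve active and twelve ΔGG purifications per bait. Look for HOP, HIP and HSP90 before comparing lists.

The degradation explanation is inferred, and support comes from a single cell line. You could probe it by comparing wild-type and K48R ladders with and without brief proteasome inhibition, although that diagnostic is untested.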